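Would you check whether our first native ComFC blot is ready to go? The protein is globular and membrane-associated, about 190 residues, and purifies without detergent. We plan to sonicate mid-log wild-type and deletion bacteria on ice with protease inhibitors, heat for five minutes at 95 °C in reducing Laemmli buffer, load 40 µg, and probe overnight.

Degradation is the usual concern, but your cold lysis and inhibitors address it. I would look instead at the temperature step included purely by custom. Such steps can suppress one fragile property while sturdier ones suggest that all is well. Mouse brown fat held on ice, for unknown reasons, produces less resting heat afterwards yet still responds fully to stimulation.

Your lanes could look equally healthy by total protein while lacking ComFC, and you would suspect the antibody or weak expression. Boiling can make this band disappear, however well behaved the protein seems. The evidence is slim, and aggregation is only a possible explanation.

Make one change first. After adding buffer, set half of each extract aside at room temperature for 10–15 minutes while you heat the rest. Load 40 µg of each promptly on the same gel. If a band absent from the deletion is stronger unheated, drop the boiling.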